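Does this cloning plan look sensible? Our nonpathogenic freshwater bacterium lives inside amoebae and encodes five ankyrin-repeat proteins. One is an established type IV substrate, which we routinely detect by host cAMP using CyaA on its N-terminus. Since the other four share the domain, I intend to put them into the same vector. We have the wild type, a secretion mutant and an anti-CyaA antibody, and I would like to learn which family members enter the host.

A cAMP reading reports delivery of the particular fusion you built, and the same protein can pass or fail depending on which end carries CyaA. Even proteins sharing a domain can prefer opposite ends. Despite the usual C-terminal location of type IV signals, some need the reporter at that very end, so your plan could miss real substrates.

Build eight constructs, making CyaA–candidate and candidate–CyaA for each new protein. Use one promoter and backbone, with a stop codon only at the end of each fusion. Verify expression by blot, then assay all eight in both strains alongside your established substrate. Set background from uninfected amoebae and bacteria carrying CyaA alone.

Score the constructs individually, without averaging. Either orientation supports delivery if it repeatedly exceeds background and falls clearly in the mutant. A lone negative remains inconclusive even with an excellent blot. Two expressed negatives with working controls mean translocation was not detected at the times sampled.

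The evidence for these preferences comes from very few proteins, so only your paired constructs will show whether this family is affected.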